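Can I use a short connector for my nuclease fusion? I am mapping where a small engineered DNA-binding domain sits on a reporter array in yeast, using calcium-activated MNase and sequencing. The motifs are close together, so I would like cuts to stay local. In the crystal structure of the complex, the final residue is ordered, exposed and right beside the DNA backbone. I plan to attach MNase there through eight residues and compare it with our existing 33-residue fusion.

Yes, go ahead. Shortening becomes a poor bet when another domain holds the tagged end away from DNA, so that the enzyme may not reach, or when a long flexible tail makes the trimming irrelevant. Your attachment point is ordered and already beside the backbone, so neither concern applies. Build the eight-residue version, do the routine check for calcium-dependent cutting, and sequence it with your existing fusion as planned. Compare their background-subtracted profiles at an isolated motif, and use the short one if it gives tighter cuts with adequate signal.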